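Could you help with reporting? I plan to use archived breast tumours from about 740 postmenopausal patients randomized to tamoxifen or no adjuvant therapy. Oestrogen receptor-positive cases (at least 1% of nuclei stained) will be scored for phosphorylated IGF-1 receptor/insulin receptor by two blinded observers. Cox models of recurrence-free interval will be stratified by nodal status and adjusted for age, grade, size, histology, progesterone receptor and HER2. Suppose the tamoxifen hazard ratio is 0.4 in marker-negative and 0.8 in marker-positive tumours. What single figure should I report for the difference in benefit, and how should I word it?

Before choosing the figure, I'd ask whether something else could make marker-positive tumours look less responsive. Your 1% cutoff admits tumours with little oestrogen receptor, which may gain little from tamoxifen. However, tumours staining at 1–9% usually make up only a few percent of positive cases. If responsive tumours had a hazard ratio of 0.4 and these had 1.0, roughly 70% of the marker-positive group would have to be weak expressers to yield 0.8. Even a 10% share would only move 0.4 to about 0.45. That is an unlikely explanation, and a sensitivity analysis at a 10% cutoff is enough to address it.

The stain itself responds to a preserved phospho-epitope shared by the IGF-1 and insulin receptors, so your wording should name both. Variable fixation could hide some positives, but it should affect the randomized arms alike and would tend to blur the difference. If the marker were irrelevant to tamoxifen response, even if it predicted prognosis, you would expect similar treatment hazard ratios in both groups and a ratio between them near 1.

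Report the ratio of hazard ratios, here 0.8 divided by 0.4, or 2.0. Take it, with its confidence interval and P value, from the treatment-by-marker term in a single stratified, adjusted Cox model containing both main effects. You could write: "Tamoxifen was associated with an estimated 60% lower recurrence hazard in phospho-IGF-1R/insulin receptor-negative tumours (HR 0.40) and a 20% lower hazard in positive tumours (HR 0.80; ratio of hazard ratios 2.0, 95% CI x to y; interaction P = z)." If that interval includes 1, describe the difference as inconclusive. Avoid "half the benefit" or "twice the recurrence risk", since 2.0 compares relative treatment effects, and don't describe marker-positive patients as having no benefit merely because their own interval crosses 1.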